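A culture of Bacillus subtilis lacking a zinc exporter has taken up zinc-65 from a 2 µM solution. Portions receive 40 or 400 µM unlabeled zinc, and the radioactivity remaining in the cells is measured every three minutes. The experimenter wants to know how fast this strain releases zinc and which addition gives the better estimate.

Start the chase near a tenth of this strain's half-inhibitory concentration for growth (IC50), in large excess over tracer, and measure total cellular zinc by ICP-MS before and afterward.

To see why, let C be cellular label, P the exportable zinc pool and J total export. Tracer leaves at J × C/P. With steady J and P and negligible reuptake, C(t) = C0 × exp(−kt), where k = J/P.

Outside, unlabeled zinc U competes with tracer L, leaving a fraction (Km + L)/(Km + L + U) of tracer uptake, where Km is the uptake constant. This alone would favor 400 µM.

However, raising U also raises zinc influx. Once exporters saturate, P grows while J cannot, and inhibition may reduce J. Both lower k. Near the IC50, a tenfold stronger chase can thus cost a third or more of the measured rate, even without any fall in total export.

Compare several doses, and discard those where label loss slows as total zinc soars. Direct evidence is narrow, and cells with spare export capacity may escape the effect.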